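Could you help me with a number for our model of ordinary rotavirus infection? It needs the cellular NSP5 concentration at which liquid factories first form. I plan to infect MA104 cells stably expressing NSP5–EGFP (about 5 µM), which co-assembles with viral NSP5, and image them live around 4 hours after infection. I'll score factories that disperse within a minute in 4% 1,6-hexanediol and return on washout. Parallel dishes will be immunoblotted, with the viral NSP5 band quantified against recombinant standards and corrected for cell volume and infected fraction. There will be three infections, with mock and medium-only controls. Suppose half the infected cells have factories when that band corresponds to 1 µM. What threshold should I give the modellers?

I first wonder whether hexanediol distorts the count, since it also perturbs membranes and other proteins. A one-minute exposure with recovery should do little harm, and the blot comes from parallel dishes, so that seems minor.

The label matters much more. NSP5–EGFP co-assembles with viral NSP5, so it supplies building material as well as fluorescence. It runs higher on the blot, and quantifying only the viral band leaves it out. At 5 µM against 1 µM, it would need just a fifth of the native protein's effectiveness to double the effective concentration. Factory-free mock cells would not show that it is inert, because assembly also needs partners such as NSP2.

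That dependence also stops me treating the sum as exact. EGFP may alter assembly, and in cells preloaded with NSP5, the arrival of NSP2 may set the onset.

I would not give the modellers 1 µM. I would give roughly 6 µM total NSP5, labelled as a provisional, population-average onset value in this reporter line that assumes tagged and native protein are equivalent. For ordinary infection, I would repeat the time course in parental MA104 cells, detecting factories by immunofluorescence and quantifying NSP5 in parallel.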